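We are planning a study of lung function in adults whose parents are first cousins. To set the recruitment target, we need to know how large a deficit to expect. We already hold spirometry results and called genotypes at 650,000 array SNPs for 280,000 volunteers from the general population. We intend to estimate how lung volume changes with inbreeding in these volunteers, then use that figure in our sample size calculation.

The usual regression on F_UNI understates the deficit, inflating recruitment. Harmful recessives appear mostly rare, becoming homozygous within segments inherited twice from one ancestor. Thus volume = βF_ROH + noise, where F_ROH is the genome fraction in runs of homozygosity over 1.5 Mb.

Chance homozygosity at common SNPs adds roughly independent error: F_UNI ≈ F_ROH + e. Variance grows while covariance with volume stays fixed, giving

β_UNI ≈ β × var(F_ROH)/var(F_UNI).

Halving the slope quadruples recruitment. Regress on F_ROH with covariates, and plan around 0.0625β. Evidence is mixed, so check that F_ROH dominates when both are fitted together.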